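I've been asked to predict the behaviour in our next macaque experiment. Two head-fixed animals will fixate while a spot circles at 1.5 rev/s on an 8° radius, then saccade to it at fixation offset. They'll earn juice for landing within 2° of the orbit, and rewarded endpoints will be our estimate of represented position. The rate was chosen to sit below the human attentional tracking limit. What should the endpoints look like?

The rate comes from what an observer can keep track of, while the data come from what an observer can hit. Those capacities needn't give out together. If aiming goes first, its errors will look like properties of the internal representation.

This spot moves at 75°/s. A person's saccades would cover about 65% of the radius, landing nearly 3° inside the orbit. The cause is unknown, so for macaques I can only suspect the same. If they do behave like us, many honest attempts will go unrewarded, and the surviving endpoints will look misleadingly accurate.

In humans the undershoot arrives well before tracking fails, and seems tied to linear speed more than to revolutions per second. I'll therefore set our ceiling from gain, amplitude over radius. Accepting 0.85 gives a provisional 20°/s, or 0.4 rev/s here, halved if we double the radius. First I'll pilot 0, 10, 20 and 40°/s at two radii, with generous reward and every short saccade retained. That should show where each animal's gain crosses 0.85, and I'll cap the speed there.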